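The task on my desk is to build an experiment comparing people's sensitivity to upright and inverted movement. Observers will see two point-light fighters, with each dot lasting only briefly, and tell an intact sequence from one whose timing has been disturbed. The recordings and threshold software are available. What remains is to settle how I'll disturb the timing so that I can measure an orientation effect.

I should give every joint within a limb a different time offset. With fighters displayed this way, people need around twice as much of that scrambling once the display is inverted, which is the effect I'm after.

My instinct would have been to slide complete limbs against one another, since that feels more configural. But it leaves upright and inverted thresholds roughly level, so I'd have no cost to measure. I'll break up the timing inside the limbs, find the 75 percent correct spread for each orientation, and take inverted over upright.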